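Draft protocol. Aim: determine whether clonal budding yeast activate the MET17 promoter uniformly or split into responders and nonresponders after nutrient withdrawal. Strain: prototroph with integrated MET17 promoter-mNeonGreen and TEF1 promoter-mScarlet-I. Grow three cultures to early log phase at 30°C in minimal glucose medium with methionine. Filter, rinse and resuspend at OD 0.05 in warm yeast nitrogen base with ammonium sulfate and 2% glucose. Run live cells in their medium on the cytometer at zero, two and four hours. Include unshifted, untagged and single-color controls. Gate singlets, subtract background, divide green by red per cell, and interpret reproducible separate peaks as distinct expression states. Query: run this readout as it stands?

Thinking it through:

What has to happen for the green to red ratio to report a response? Methionine must disappear, the promoter must turn on, and fluorescence must follow in each cell.

Is the fluorescence side sound? I think so. mNeonGreen matures quickly relative to two hours. Glucose remains, so I don't expect cytosolic acidification to dim it. A prototroph can make methionine from sulfate, so translation should continue and the red reference should stay usable. Singlet gating and the color controls cover clumps, background and spillover.

Does methionine actually disappear? Filtering and rinsing should remove the old medium. But the new medium is specified only as yeast nitrogen base with ammonium sulfate. The classic formulation sold under that description contains histidine, tryptophan and about 20 mg/L of DL-methionine. The version without amino acids is a separate product. You may well mean that one, but the draft doesn't say so.

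Would that much matter? It is roughly 130 µM, enough that I expect substantial repression of MET17. Cells at OD 0.05 would consume it slowly. You could get weak or uneven induction and read it as nonresponse to withdrawal.

Would a control notice? Not reliably. If the starting medium has more methionine, shifted cells could still brighten relative to unshifted ones. All three cultures would agree, because they share the same medium. Nothing in the design shows what full induction looks like.

I would keep the readout and change one line before running it. Specify yeast nitrogen base without amino acids, with ammonium sulfate, for both the rinse and the resuspension, and check the bottle's formulation. I can't tell which product you stock, but I'm confident that the difference matters. If yours is already free of amino acids, run the experiment as written.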